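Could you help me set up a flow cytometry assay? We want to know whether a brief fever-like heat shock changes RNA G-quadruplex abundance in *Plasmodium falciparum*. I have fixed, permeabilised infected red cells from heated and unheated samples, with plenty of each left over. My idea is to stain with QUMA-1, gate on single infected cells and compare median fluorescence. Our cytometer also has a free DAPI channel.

First find out how much of that fluorescence depends on RNA. Although QUMA-1 is RNA-selective in human cells, much of its signal in fixed parasites appears to be nuclear and DNase-sensitive. Your cytometer sums everything in the cell, so a shifted median could reflect DNA. The evidence is qualitative and offers no correction factor, so check your own material.

1. Split each sample into buffer-only, DNase (about 0.12 U/µl), RNases A plus T1, double-digested and unstained tubes. Incubate for one hour at 37°C.
2. Add 1 µM QUMA-1 and DAPI to all but the unstained tube, and confirm that DNase reduces DAPI fluorescence.
3. Gate with a parasite marker that survives digestion, such as an antibody against a parasite protein. Match stages between conditions, since maturing parasites gain DNA.
4. Using medians, estimate each enzyme's sensitive fraction as (buffer-only − digested)/(buffer-only − unstained). Signal surviving both suggests nonspecific binding or incomplete digestion.

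Compare heated and unheated cells only on RNase-sensitive, DNase-resistant fluorescence, and describe it as candidate RNA quadruplex signal.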